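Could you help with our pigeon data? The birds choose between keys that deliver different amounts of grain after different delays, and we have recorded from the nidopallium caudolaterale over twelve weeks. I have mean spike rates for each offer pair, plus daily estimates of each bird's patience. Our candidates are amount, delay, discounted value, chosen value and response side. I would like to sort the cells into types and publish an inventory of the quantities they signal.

Such data arise when cells each track one quantity, so their normalised profiles cluster around its direction. Discounted value correlates with amount and delay, and drifting patience moves its direction between days. Real clusters can therefore merge, and the best-matching subset will probably give you too short an inventory.

Pool sessions with identical offers and similar patience. Centre and normalise profiles and candidates, mirror the profiles, and confirm clustering against category-free simulations. Run spherical k-means at several cluster counts, deciding beforehand how to treat two-cluster solutions. For every candidate subset, assign profiles to the nearest signed variable by cosine similarity. Score agreement between the partitions with adjusted mutual information (AMI), averaging across pools by size.

Most importantly, set the inventory's length by regression, adding variables while each explains at least another 5% of responses. Take the best AMI subset of that length, and report the other sizes too. The shortfall in pigeons is uncertain, so simulate known variables with your correlations, noise and drift, and see how many the AMI peak recovers.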